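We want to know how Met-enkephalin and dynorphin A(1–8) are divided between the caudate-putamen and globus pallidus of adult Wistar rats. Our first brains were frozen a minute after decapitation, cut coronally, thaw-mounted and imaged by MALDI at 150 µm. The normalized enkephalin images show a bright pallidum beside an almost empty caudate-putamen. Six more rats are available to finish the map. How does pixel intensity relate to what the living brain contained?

Let a pixel begin with an amount P of peptide, of which a fraction s escapes peptidases. With detection efficiency g, its intensity is I = gPs.

For approximately first-order cleavage, s = exp(−kt), where k is the local rate constant and t is the total time the enzymes are active. Because k varies regionally, a dark caudate-putamen could reflect either little peptide or rapid loss. Normalization cannot separate these.

Now write t = t₁ + t₂, the time before freezing plus the time spent thawed during preparation. Quick dissection shortens t₁, but frozen enzymes survive and probably act throughout t₂. Denaturing them ends the process permanently.

Hence, heat each remaining brain before freezing it. At a fixed delay of at most one minute, start a 95 °C conductive stabilizer, with its holder evacuated, on the structure-preserving fresh-tissue program. Finish the cycle, freeze, and keep at −80 °C. Expect many parent signals to increase severalfold, with deformation tolerable at this pixel size.

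A check follows. Fragment signal scales roughly with gP(1 − s), so dividing dynorphin A(2–8) by dynorphin A(1–8) within each region cancels shared sensitivity. Real preservation lowers this ratio, raising the parent while reducing the fragment.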